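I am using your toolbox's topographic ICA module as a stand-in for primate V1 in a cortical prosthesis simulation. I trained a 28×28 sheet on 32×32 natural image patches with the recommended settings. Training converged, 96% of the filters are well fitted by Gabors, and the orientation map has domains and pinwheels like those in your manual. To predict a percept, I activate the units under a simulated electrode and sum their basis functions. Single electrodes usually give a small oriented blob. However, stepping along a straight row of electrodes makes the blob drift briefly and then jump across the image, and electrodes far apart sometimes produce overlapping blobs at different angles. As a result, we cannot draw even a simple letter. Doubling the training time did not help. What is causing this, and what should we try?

The likely cause is that topographic ICA has no global retinotopy, so its sheet cannot stand in for the V1 surface, however good the pinwheels look. It places filters together when their energies correlate, which gives local continuity in position, but nothing makes the sheet map the image once and in order. That explains both the jumps and the overlaps, and longer training won't fix it.

To confirm, color the sheet by each Gabor's fitted x center, then by its y center. Usable retinotopy gives two smooth ramps, whereas I expect you will see patches. Then plot each well-fitted unit at its center in the image, colored by orientation, without smoothing. Expect the domains to dissolve into salt-and-pepper. Also check for wraparound boundaries, which make opposite edges neighbors.

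For a prosthesis simulation, I would impose retinotopy. Assign positions with a log-polar or wedge-dipole map, and place a Gabor at each, taking orientation from your learned map as an assumed layout and scaling size with eccentricity. If the filters must be learned, turn wraparound off and retrain with each confined to a window around its assigned position, starting at 10 to 12 pixels wide, then confirm that domains appear in image space before rechecking the pinwheels. For a quick letter today, choose electrodes by their measured blob positions, as is done with implant recipients.

Summing signed basis functions also lets neighbors cancel, because their phases are random. Try summing their Gaussian envelopes, which better matches the mostly round phosphenes people see. If letters still merge, use a larger canvas, since 32 pixels holds few separate blobs.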